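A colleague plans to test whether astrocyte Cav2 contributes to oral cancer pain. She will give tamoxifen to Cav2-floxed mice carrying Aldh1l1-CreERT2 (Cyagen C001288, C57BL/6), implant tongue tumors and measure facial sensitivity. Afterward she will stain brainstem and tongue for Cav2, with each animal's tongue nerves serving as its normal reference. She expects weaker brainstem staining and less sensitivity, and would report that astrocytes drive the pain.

The reference needs replacing. With this driver, Cav2 staining drops in the nerves of tumor-bearing tongue, so those nerves cannot stand for normal tissue. Recombination in Schwann cells is the likely cause, although deletion in other glia could contribute by leaving tumors smaller or nerves sparser. She should expect a detectable decrease without counting on any particular size.

Her control should be Cre-negative floxed littermates given identical tamoxifen doses and tumors. She should compare brainstem with brainstem and tongue with tongue across the two genotypes. In the tongue, she should outline nerves with an independent marker so that faint bundles still count, measure background-subtracted Cav2 within the glial area, and take one average per mouse.

The claim also needs changing. The driver does delete genes in astrocytes, but reduced pain could equally involve ganglionic glia, Schwann cells or another expressing tissue, such as liver. A more selective second driver would be worth trying later. For this experiment, she should add the littermates and credit any pain difference to Cav2 deletion in Aldh1l1-expressing cells as a group.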